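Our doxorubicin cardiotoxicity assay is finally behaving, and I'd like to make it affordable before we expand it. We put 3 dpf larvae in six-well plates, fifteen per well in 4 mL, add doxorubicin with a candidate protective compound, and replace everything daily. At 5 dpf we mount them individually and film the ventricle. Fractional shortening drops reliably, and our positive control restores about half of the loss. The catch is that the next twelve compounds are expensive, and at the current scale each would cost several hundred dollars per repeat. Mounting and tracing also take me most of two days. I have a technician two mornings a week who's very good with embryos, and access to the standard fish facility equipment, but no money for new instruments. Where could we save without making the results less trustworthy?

Cut the volume first. Five larvae in 0.5 mL in each of three wells of a 24-well plate uses about 60% less compound and gives you replicate wells. One larva in 100 µL in a 96-well plate costs the same, but takes more pipetting and evaporates faster. Less liquid per larva can alter exposure, so compare the new and old formats on two or three clutches using vehicle, doxorubicin and your positive control. Switch if both injury and rescue hold up.

Keep the daily changes, since dropping them makes results depend on each compound's stability. Prepare only 10% excess, freeze single-use stocks and humidify the plates. Find tolerated concentrations with a few larvae, screen at two concentrations against shared controls, and save full dose responses for hits. Keep your group sizes and independent clutches, because partial rescue is easy to miss.

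To save time, line larvae up in agarose troughs, in small batches so that tricaine exposure stays consistent. Replace tracing with a Fiji kymograph across the ventricle, averaging three to five beats, after checking it against videos you have already measured. If it disagrees, measure diameters manually on just the diastolic and systolic frames.

Put your technician's mornings on days 3 and 5, for plating and dosing, then loading troughs while you film. They can also code the groups so that you score blind.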